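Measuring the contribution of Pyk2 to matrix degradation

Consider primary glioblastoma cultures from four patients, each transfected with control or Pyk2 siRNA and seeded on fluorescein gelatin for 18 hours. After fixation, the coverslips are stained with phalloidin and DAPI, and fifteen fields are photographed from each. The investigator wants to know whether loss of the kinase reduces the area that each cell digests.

Simply totaling dark pixels can give the wrong answer. Pyk2 knockdown can cause cells to fold and tear gelatin that supports control cells perfectly well. Because true digestion may occupy well under one percent of a field per cell, a single tear can mask or invert an inhibition.

Begin, therefore, with blinded inspection of raw gelatin and phalloidin images from every condition. Dark spots without bright borders suggest digestion, while sharply bounded gaps beside bright, crumpled material suggest tearing. Outline tears and folds, and omit them from both the background estimate and the degradation mask. Only then apply one common threshold and divide degraded area by nuclei in the same scorable regions.

Report torn area, the fraction of cells excluded, and the percentage with actin puncta over degradation spots. Since exclusion may remove the most affected cells, compare results with and without it across independent experiments. A condition whose gaps cannot be classified is unquantifiable.

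These criteria rest on qualitative observation. Test them with the metalloprotease inhibitor GM6001, which should suppress digestion while leaving tears.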